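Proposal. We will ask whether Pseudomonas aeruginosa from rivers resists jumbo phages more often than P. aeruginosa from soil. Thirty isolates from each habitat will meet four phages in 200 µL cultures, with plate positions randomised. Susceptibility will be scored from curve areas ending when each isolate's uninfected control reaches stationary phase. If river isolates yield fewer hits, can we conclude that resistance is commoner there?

Review. Resistance is being inferred from nothing having happened by a certain moment. When that moment comes from a convention built around fast responses, a longer lag is easily reported as a total lack of response. In pharmacology, Yoda1 draws water out of red cells in minutes in saline, but needs hours in culture medium, probably owing to lower calcium. Sampling both early suggests that it works in only one.

Your two habitats could be misread like those two liquids. Certain jumbo phages lyse this species only after the control has plateaued, so the design may overstate resistance and understate host range. If river isolates plateau sooner or lyse later, it could also create a habitat difference where eventual susceptibility is equal. Fewer hits would establish only less early suppression.

Please give every pair the same 0–24 hour integral, reading at 15-minute intervals. Define susceptibility as an area below 0.8 of the same-strain control, after confirming that control replicates do not stray that far. Then compare the habitats twice, once for the proportion susceptible and once for speed, measured as the time at which the cumulative ratio first drops below 0.8.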